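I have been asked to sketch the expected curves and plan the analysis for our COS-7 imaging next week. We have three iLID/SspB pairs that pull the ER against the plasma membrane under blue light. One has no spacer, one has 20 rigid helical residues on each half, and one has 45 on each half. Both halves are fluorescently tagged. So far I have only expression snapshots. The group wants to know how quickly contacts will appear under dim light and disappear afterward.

My first thought is that the short tether keeps the partners concentrated, so it should hold longest. My second is that all three share a photoswitch and should recover together. Both give the wrong order. Longer rigid spacers make contacts form faster, dissolve more slowly and settle further above baseline. They also turn puncta into islands without much changing their number.

So I will draw the 45-residue pair rising first, falling last and ending highest, even with peaks normalized, and put the 20-residue pair in the middle. For the spacerless pair, I expect half-times of a minute or two going up and roughly six minutes coming down. I must measure how far the others shift.

1. I will estimate gaps by adding 0.15 nm per helical residue, counting both halves, to about 9 nm without spacers. That gives roughly 9, 15 and 23 nm.
2. I will match expression, since more protein enlarges contacts just as a longer spacer does. I will also fix the illumination, since brighter light speeds both phases.
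3. I will segment the plasma membrane partner with top-hat filtering and Otsu thresholding, excluding pre-existing intracellular puncta, and record area fraction, mean size and density. ER structures can pass for puncta, and TIRF brightness depends on the gap itself.
4. I will fit rising area with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and recovery with A(t) = P + (A_peak − P)exp(−k_off·t), leaving P free. I will report each half-time, ln2/k, and the residual fraction, (P − A₀)/(A_peak − A₀).
5. I will follow recovery without activating wavelengths, continue until I can judge whether the plateau is stable, and confirm baseline before restimulating.

Greater reach may engage more tethers, but that is unproven. Any remaining contacts I will describe as persisting through the recording, since I cannot know that they are permanent.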